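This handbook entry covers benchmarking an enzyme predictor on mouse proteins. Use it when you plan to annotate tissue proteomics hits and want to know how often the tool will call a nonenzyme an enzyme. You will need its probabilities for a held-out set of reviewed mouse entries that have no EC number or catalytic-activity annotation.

1. Retrieve current records. In microbial Swiss-Prot, only about 60% of such negatives have noncatalytic support, and some show evidence of catalysis. Mouse proportions may differ.
2. Screen for inhibitors, pseudoenzymes and noncatalytic subunits, because their names can sound enzymatic.
3. Grade with predictions hidden, to avoid bias: enzyme (explicit catalytic annotation), likely enzyme (strong hints), nonenzyme (supported noncatalytic role, no catalytic evidence) or uncertain.
4. Compare grade sizes and mean probabilities, since a pooled rate hides doubtful labels.
5. Report the rate as positive calls among proteins lacking enzyme annotation, and attach the comparison.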